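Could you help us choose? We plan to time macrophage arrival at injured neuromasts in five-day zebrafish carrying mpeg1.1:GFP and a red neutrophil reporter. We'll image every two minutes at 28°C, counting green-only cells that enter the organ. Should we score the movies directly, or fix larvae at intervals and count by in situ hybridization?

You're letting fluorescence name a cell, which inflates counts wherever other cells light up too. In fly ovaries, a green label meant for mutant cells appears in normal ones at later stages, probably because its repressor is overwhelmed.

For that error to arise, though, the other cells must be among those you count. They are in whole-larva sorts, where metaphocytes, dendritic-like cells, NK-like cells and neutrophils all express mpeg1.1, so bulk profiles need independent evidence of identity. You count only arrivals at an injured neuromast. Markers of macrophage subsets account for essentially all green cells entering that site after hair cell death, the NK-like and dendritic-like markers tested so far are absent, and your neutrophils are red.

Score the movies directly. Keep the same organ boundary for every larva, and record the frame in which each cell crosses it.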